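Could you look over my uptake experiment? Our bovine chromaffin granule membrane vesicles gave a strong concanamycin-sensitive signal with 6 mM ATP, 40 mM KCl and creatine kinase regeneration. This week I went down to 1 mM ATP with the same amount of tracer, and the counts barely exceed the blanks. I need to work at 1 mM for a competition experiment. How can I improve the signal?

Most people would add nigericin to strengthen the membrane potential, but that is unlikely to help. Lowering ATP lowers the chloride optimum, and excess chloride suppresses uptake with the potential largely intact, as oxonol V should confirm. At 1 mM ATP, you want about 5 mM chloride. Test 0, 2, 5, 10, 20 and 40 mM against matched blanks, take the peak, and repeat for any new ATP concentration. Replace the omitted KCl with potassium gluconate, never sulfate or phosphate, which inhibit. Keep your regenerating system too, because phosphoenolpyruvate inhibits strongly.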